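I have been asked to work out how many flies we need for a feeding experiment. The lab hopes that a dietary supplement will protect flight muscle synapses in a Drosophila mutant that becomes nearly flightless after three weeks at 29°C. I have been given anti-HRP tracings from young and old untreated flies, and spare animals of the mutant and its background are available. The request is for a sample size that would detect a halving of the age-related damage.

HRP is the only channel in these files, so I have membrane length and no measure of synaptic damage. Mutants like this often maintain or extend their arbors while the synapses decay. Powering the experiment to prevent shortening could mean chasing a loss that never happens.

I need a pilot with Synapsin and dPak added, covering both genotypes at days 3 and 21. I will image one fiber region at constant depth, pick boutons from HRP alone so that depleted ones count, and set thresholds on young controls. My endpoint for each marker will be 100 × positive boutons / all boutons, per fly.

The mutant's decline minus the background's decline gives the excess damage. Half of that is my target effect, and the variation between flies will set the sample size for a diet-by-age interaction. The existing evidence rests on too few animals for me to borrow an effect size.

Length, tested both ways, and bouton counts will be secondary. I will also score flight, since retained markers would not establish restored function.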